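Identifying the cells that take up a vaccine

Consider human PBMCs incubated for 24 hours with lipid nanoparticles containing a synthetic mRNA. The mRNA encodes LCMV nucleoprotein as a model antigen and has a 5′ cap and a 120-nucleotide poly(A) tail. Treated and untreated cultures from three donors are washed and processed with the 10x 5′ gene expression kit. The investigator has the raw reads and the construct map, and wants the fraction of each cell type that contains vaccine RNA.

The poly(A) tail on this transcript makes it an ordinary substrate for the kit's oligo-dT primer. Doubts about capture arise when nucleoprotein RNA comes from an arenavirus vector, whose RNAs have no such tail. Those doubts can lead investigators to discard useful libraries or order custom primers, although the standard 5′ kit detects LCMV and Pichinde vector RNA anyway. Here only the coding sequence comes from LCMV. Capture proceeds by the normal route, and routine transgene counting applies.

First, add the full synthetic transcript, excluding its tail, to the human reference as an annotated gene. Include the 5′ untranslated region, because reads from this chemistry concentrate near the start of the transcript. If that region was borrowed from a human gene, check for ambiguous mapping.

Second, align treated and untreated samples to the same reference. Apply the usual cell quality filters, confirm that sequencing depths are comparable, and assign cell types using host genes.

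Third, establish the background. Untreated cultures should have no vaccine counts. Also examine empty droplets from treated cultures, since leftover particles and RNA from damaged cells can enter droplets. Begin by calling any cell with a vaccine count positive, and raise that threshold if the background is appreciable.

Fourth, divide positive cells by total cells for each donor and cell type. Give the cell numbers beside each fraction, particularly for rare populations. Report depth-normalized vaccine RNA among positive cells separately, because many cells may each contain a little while a few contain a great deal.

Finally, interpret the result as cell-associated vaccine RNA. A transcript can be counted while still in an endosome or in a particle attached to the cell surface, so a claim about antigen production requires a protein measurement. The distribution reflects nanoparticle delivery and RNA persistence, and there is no reason to require that it match the tropism of LCMV.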